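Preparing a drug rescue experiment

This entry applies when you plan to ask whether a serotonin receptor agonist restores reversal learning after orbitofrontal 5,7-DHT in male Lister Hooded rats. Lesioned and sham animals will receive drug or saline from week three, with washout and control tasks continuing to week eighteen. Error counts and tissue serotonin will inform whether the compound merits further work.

1. Add at least five lesioned rats and five shams to the surgery batch for collection when dosing starts. A rescue claim requires depletion at that time. Expect about four fifths to be missing at week three, whereas week eighteen tissue can look normal even in previously impaired rats. Regrowth is a likely but unverified explanation.
2. Match infusions, anesthesia, analgesia, feeding and training, and select these animals randomly. They stand in for the batch, and differences in initial lesion strength could otherwise mimic recovery.
3. Provide another set for the end of dosing if it is prolonged, because early tissue cannot show that depletion lasted.
4. Express each collection, including the last, as percentage loss against sham orbitofrontal tissue, with confidence intervals. Avoid medial prefrontal tissue as a reference, since its serotonin can rise.
5. Never remove a rat solely for normal terminal serotonin, because you could lose informative animals from either treatment arm.
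6. Evaluate rescue if depletion was strong during dosing. If it was weak from the start, correct the lesion procedure before judging the compound.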